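Testing a biofilm remover requires a thick biofilm to start with. Acinetobacter baumannii builds much more on glass when its starter culture stands still than when it is shaken, even after dilution to equal density. Chemical signals probably accumulate in the still broth and ready the cells for attachment.

Human stem cells can likewise become blood vessel progenitors more completely after growth in E8 medium than in mTeSR1, under identical induction. Nobody knows why. In both cases, cells bring their past into a uniform procedure.

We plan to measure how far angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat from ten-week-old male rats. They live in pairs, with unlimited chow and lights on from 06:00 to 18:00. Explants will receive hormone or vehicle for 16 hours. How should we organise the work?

Here too, living material has a history that the protocol leaves open, and that may outlast the move into culture.

- The explant corresponds to the bacteria or stem cells.
- The rat's day corresponds to their earlier culture.
- LPL suppression corresponds to biofilm yield or conversion.

A poor starting state could therefore make the hormone seem inactive. Unlike a growth medium, though, this history changes hourly, so the remedy is a schedule.

Feeding alone is insufficient. On limited evidence, fat responds when collected 6 or 12 hours after lights-on, but not at lights-on or mid-dark, probably because the relay protein phospholipase C β4 varies through the day. Mid-morning is untested. Leave chow available throughout, begin euthanasia at 12:00, dissect promptly, and split each rat's fat between hormone and vehicle.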